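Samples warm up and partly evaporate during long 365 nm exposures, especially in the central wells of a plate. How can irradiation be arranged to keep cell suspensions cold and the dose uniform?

Seat the plate on a metal block in an ice-water slurry, with a film of water for contact, since air beneath the wells insulates them. Prechill everything, cover with UV-transparent film or a lid that passes 365 nm, and run a small fan across the top to remove lamp heat and limit fogging.

The central wells probably get the most light. Raise the lamp to about 5 to 10 cm, map the field with a UVA meter, and use only the even region, lengthening the exposure to compensate. Keep volumes and cell densities equal, with liquid 2 to 3 mm deep.

Irradiate in five-minute bouts, resuspending the cells and rotating the plate between them. If a dummy central well still exceeds about 10 °C, lengthen the pauses or use an LED source.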